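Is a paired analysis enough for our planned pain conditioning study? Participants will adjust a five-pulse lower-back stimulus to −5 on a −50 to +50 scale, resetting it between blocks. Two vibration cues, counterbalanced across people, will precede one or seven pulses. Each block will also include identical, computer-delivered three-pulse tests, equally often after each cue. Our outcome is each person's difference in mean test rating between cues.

Best answer: Reviewers will ask whether one vibration is simply more unpleasant, but counterbalancing covers that.

More interesting is that people choose a level under their own control and later have it imposed. Command over a stimulus probably softens it, so the chosen level can overshoot. Self-set trains aimed below pain threshold can hurt on most test trials, even cut from five pulses to three, and resetting doesn't cure this.

To mislead you, though, that shift must enter your outcome, as it would if you compared ratings with the threshold. Your cues share one stimulus within every block, so a shift common to both drops out on subtraction.

Go ahead as planned. Average each person's test ratings for each cue, subtract safe from pain-paired, and run the paired test. Report the mean difference and its confidence interval as your conditioning effect.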